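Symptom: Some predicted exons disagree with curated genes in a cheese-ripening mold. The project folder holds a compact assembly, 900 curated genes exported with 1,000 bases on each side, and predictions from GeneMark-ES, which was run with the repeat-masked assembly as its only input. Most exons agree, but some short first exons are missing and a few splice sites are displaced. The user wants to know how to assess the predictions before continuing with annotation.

These predictions come from a program that trains itself, repeatedly labeling the assembly and re-estimating its parameters. Short first exons provide little signal, so some misses are expected.

The amount of DNA exported around curated genes matters when those records train a finder such as SNAP or GlimmerHMM, because the flanks supply its intergenic model. Here GeneMark-ES received only the assembly. It never read the export, and changing the flanks would leave every prediction as it is.

Proceed with an ordinary evaluation. Compare predictions with the curated genes in assembly coordinates, restricting the comparison to each gene's span from start codon to stop codon. Calls elsewhere may be real genes. Accept an exon when both boundaries agree, and report the accepted fraction of reference exons as sensitivity and of predicted exons as specificity. Inspect disagreements for masked exons, assembly errors or curation mistakes, and check whether the run used the fungal branch point option. Use transcript alignments, where available, to correct individual models, and continue annotating.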